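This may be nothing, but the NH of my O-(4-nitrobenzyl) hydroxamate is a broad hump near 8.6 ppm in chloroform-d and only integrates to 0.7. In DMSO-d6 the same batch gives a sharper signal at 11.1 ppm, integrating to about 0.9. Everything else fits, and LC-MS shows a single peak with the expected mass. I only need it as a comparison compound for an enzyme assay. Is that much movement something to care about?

No, that movement is normal for an O-alkyl hydroxamate NH, and I'd go ahead with the assay. DMSO accepts a strong hydrogen bond from the NH, which moves it downfield and usually sharpens it. Values around 8 to 9 ppm in chloroform and 11 ppm in DMSO are just what you'd expect.

The low integral is also unremarkable. Proton exchange and slow rotation about the amide bond broaden the signal, so some of its area gets lost in the baseline. With 0.9 in DMSO, everything else fitting and a single LC-MS peak of the right mass, you have no reason to repurify.

Report the DMSO-d6 spectrum, listing the 11.1 ppm signal as one NH proton, and make up your assay stock as usual.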